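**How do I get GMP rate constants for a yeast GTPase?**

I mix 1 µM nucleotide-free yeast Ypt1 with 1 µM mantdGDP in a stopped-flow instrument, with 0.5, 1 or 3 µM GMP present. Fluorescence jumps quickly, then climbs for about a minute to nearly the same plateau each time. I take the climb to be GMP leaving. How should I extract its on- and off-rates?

A slow rise reports sites becoming available to the probe, whatever kept them unavailable. GMP release can do that, but so can protein slowly leaving a state that cannot bind. Such a state has been inferred from KRas fits, so test whether Ypt1 needs one.

Repeat the full-length measurement without GMP, keeping the preparation and Mg²⁺ unchanged. Fit it to one-step binding by numerical integration. Equal concentrations give a hyperbolic tail anyway, so only a rise beyond that tail counts.

If you find one, add N ⇌ R (non-binding to competent protein, forward rate ka, reverse rate kb) to the probe and GMP binding reactions. Start with a fraction ka/(ka + kb) as R. Omitting this step credits the protein's slow amplitude to GMP and should inflate its on-rate. If there is no extra rise, the two binding reactions suffice.

Fit all four traces with shared constants, making fluorescence linear in bound probe and fixing the probe's off-rate at an independently known value. The same parameters must also reproduce the GMP-free trace.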